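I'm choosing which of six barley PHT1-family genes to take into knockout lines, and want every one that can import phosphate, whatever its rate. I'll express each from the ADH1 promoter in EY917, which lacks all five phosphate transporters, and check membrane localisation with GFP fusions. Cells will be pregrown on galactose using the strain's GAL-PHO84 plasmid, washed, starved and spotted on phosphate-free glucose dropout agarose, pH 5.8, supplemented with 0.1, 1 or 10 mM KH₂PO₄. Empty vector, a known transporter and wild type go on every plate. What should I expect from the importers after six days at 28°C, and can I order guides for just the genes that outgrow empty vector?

A spot after six days records whether cells obtained enough phosphate to divide many times. You want it to report whether a protein imports any phosphate at all. For those to coincide, the barley protein must reach the yeast plasma membrane, work there, and carry enough phosphate to support visibly more growth than empty vector.

Growth is fairly easy to interpret. Glucose represses GAL-PHO84, washing and starvation reduce carried-over phosphate, and empty vector reveals whatever residual Pho84 or stored polyphosphate can support. Agarose limits phosphate contamination, and pH 5.8 suits proton-coupled uptake. A gene that clearly beats that background is a credible importer.

The reverse inference has no such support. A slow transporter could bring in real phosphate while falling short of what a colony needs. Offering 10 mM helps a protein with low affinity, but does little for one already saturated and turning over slowly. GFP at the membrane establishes location without establishing activity, and your known transporter shows only that its own rate suffices. Longer incubation may not help either, since uptake below the requirement for sustained division will never produce a colony.

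So expect efficient importers to grow, possibly less well than wild type and only at the higher concentrations, while weak ones may look exactly like empty vector. Because you want every importer whatever its rate, selecting on growth risks discarding genes you explicitly set out to keep.

Order guides for the genes that grow, but do not close the list there. Put the others through a short radiolabelled phosphate uptake time course, using cells shifted to glucose and starved, alongside empty vector and the known transporter. That measures entry without requiring division. Add any gene whose uptake reproducibly exceeds empty vector, however modestly. If a gene still shows nothing, it remains unresolved, since a plant transporter can be inactive in yeast. Hold it as a reserve behind the demonstrated importers in the knockout queue, without recording it as unable to transport.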